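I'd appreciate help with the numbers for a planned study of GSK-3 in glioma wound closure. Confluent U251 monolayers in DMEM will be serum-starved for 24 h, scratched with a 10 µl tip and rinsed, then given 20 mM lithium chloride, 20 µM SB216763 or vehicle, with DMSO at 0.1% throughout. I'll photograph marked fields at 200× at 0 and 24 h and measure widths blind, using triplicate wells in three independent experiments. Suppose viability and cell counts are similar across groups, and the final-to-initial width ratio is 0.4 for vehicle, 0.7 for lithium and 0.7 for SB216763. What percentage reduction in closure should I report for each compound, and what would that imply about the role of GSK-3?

First we turn remaining width into closure. Vehicle closes 1 − 0.4 = 0.6 of the gap, and each compound allows 1 − 0.7 = 0.3. Now let's imagine that we blamed GSK-3 and were wrong, despite matched DMSO, viability and cell counts. What could those controls have missed?

One candidate is the salt. Adding 20 mM lithium chloride contributes roughly 40 mOsm to a medium of about 320, and the vehicle doesn't match that. For this to explain our result, a rise of about 12% would have to halve movement for a whole day. Cells generally readjust their volume to such a shift within minutes to hours, so we would expect a small effect at most. SB216763 also gives the same slowing while adding essentially no osmotic load. A 20 mM sodium chloride well would be a tidy addition, but the reading doesn't hang on it.

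The other candidate is off-target action. Lithium inhibits inositol monophosphatase, and SB216763 at 20 µM may touch other kinases. However, these compounds are chemically unrelated and inhibit GSK-3 differently, with lithium competing with magnesium and SB216763 with ATP. We would need two separate side effects to produce the same phenotype, which is less likely than their shared target doing it. Similar counts and viability already make reduced growth or death a poor explanation for a twofold difference.

We should therefore report a 50% reduction in closure for each compound, from (0.6 − 0.3)/0.6, which is a fall from 60% to 30% closure at 24 hours. We calculate that within each experiment and give the spread across the three. It supports the conclusion that GSK-3 activity promotes U251 migration and is needed for efficient wound closure. It doesn't mean that GSK-3 accounts for exactly half of migration, since inhibition may be incomplete, and knockdown of the α and β isoforms would be the natural confirmation.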